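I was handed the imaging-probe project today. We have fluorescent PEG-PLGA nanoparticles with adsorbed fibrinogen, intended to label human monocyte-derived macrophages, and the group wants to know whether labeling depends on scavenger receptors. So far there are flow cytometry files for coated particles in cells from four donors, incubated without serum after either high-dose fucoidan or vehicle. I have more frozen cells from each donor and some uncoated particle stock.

Every particle tested with fucoidan was coated, so I can't see what fucoidan does to uptake of the carrier itself. It can increase bare polymersome uptake in RAW 264.7 cells, potentially hiding blockade. That may not extend to my system, so I'll check. For each donor, I'll run bare and coated particles with and without fucoidan, subtract cell-only background, and calculate treated/vehicle ratios of median fluorescence. Then I'll test the coating-by-treatment interaction on log values. If only bare uptake rises, I'll suspect concealed blockade and try an SR-A1 blocking antibody.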